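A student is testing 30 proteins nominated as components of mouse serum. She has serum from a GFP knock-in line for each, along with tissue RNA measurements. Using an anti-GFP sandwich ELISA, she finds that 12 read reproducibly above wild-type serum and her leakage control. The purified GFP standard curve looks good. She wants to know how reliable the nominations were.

Are the other 18 nominations wrong?

Not necessarily. Fusions may be poorly secreted, lose their tags or fall below background. Purified GFP does not reveal how often that happens.

What should she measure next?

She should identically assay at least five established serum proteins, comparably tagged and varied in abundance, size and processing. Thirty times the fraction detected approximates a flawless list's yield. If half appeared, she would expect about 15, making 12 unremarkable.

Can she reject undetected candidates with abundant RNA?

No. Transcription does not guarantee that a tag reaches serum, so those remain undecided.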